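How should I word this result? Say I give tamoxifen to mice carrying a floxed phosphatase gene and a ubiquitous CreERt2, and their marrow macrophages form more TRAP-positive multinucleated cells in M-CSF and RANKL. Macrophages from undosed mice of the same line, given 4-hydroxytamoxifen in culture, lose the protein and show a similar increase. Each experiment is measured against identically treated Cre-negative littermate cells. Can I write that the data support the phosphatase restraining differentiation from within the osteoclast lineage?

Yes, that is a fair reading of those results.

Such a sentence overreaches when all the mutant cells lost the gene while they were still in the mouse. Marrow from a body-wide knockout can make extra osteoclasts even when removing the same gene from cultured macrophages has no detectable effect. With only that marrow, you would be limited to saying that its osteoclast-forming capacity had changed.

Your second experiment, however, starts with macrophages from undosed mice. They left the animal with the gene intact, lost the protein in the dish, and still made more osteoclasts. Gene loss from the macrophage stage onward is therefore enough to give the phenotype. The identically treated Cre-negative cells account for exposure to tamoxifen or 4-hydroxytamoxifen.

Put the two experiments in adjacent panels, with the evidence of protein loss beside them, and write: "Deletion either in vivo or in cultured macrophages increased osteoclast formation, supporting a cell-intrinsic role for the phosphatase in restraining differentiation."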